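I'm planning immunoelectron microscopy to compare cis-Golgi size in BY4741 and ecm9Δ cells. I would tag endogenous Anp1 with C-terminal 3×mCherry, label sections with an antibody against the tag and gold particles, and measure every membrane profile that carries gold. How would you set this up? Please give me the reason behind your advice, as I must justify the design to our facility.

First tag ANP1 and a tolerant control, SEC7, in both strains. If only mutant ANP1 fails, try another marker or tag. Anp1 and Mnn9 are hard to tag in this mutant, judging solely from failed construction, and the cause is unknown. Both are also reduced in purified Golgi, by one purification approach. Impaired recycling might explain that, but so might lower total levels or relocation of the purification protein. Less Anp1 could leave real cisternae without gold, so compare labeling between strains, and claim a size change only if a non-glycosyltransferase cis marker agrees.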